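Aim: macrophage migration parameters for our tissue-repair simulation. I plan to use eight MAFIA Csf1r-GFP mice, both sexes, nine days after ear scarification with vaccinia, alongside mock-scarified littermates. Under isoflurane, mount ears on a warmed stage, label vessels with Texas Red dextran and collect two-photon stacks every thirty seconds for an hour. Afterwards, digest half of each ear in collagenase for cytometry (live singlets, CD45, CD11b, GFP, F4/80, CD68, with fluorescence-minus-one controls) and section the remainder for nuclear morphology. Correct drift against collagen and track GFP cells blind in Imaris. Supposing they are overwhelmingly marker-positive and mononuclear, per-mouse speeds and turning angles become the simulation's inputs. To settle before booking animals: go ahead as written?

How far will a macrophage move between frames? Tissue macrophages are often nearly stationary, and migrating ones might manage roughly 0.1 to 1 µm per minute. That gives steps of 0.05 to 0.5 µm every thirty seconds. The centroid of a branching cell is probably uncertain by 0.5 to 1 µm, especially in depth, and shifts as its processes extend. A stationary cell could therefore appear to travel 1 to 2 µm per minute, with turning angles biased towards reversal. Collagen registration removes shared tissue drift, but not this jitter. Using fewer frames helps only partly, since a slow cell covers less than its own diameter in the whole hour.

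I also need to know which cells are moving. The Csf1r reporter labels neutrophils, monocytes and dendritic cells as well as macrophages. Jitter can be handled in the analysis, by fitting displacement over several time lags with an error term, but no fit can rescue tracks from the wrong cell type. So do the planned checks still separate these cells in an infected ear?

CD45 and CD11b are shared. CD68 is a lysosomal protein found beyond macrophages, and F4/80 can appear on other inflammatory myeloid cells. Sustained inflammation also draws in Ly6G-positive cells with poorly segmented nuclei, which look mononuclear in sections. One such cell could satisfy every criterion, and a lesion that is still active on day nine could hold many. Nothing in the panel would reveal them. Even a minority could matter: if a fifth of the tracks ran at 4 µm per minute and the rest at 0.5, the mean would be 1.2, more than double the macrophage value.

I would not book as written. First add Ly6G (clone 1A8, since Gr-1 also binds Ly6C) and Ly6C to the cytometry of two or three day-nine ears. Keep the MAFIA design if nearly all GFP cells are Ly6G-negative. Otherwise, take the tracks from a more discriminating reporter, such as CX3CR1, checked with the same panel.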